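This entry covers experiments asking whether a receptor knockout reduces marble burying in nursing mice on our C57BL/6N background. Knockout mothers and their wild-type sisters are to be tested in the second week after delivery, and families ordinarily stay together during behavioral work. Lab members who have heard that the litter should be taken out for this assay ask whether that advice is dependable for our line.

The usual practice of leaving pups in to limit stress risks hiding any reduction. Their presence holds C57BL/6J dams to about one marble in 20, whichever cage is used. Removal reliably raises burying in that substrain, but carrying this over to 6N is an assumption.

1. Compare five to eight untreated wild-type dams with pups against as many without, to check that assumption on your chosen day.
2. To separate, place the dam on 5 cm of sawdust and keep her litter warm in another room, beyond her hearing.
3. After 30 minutes, add 20 marbles. Count those at least two-thirds covered 20 minutes later. Fixed timing keeps separation from confounding genotype.
4. Judge the knockout in mothers, since virgins can mislead. Repeated low-dose citalopram, for example, lowers burying in separated 6J dams with no detectable effect in virgins.
5. If pilot dams bury zero to two marbles with pups and clearly more alone, separation gives room for a decrease. Test both genotypes that way and report burying during pup separation.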